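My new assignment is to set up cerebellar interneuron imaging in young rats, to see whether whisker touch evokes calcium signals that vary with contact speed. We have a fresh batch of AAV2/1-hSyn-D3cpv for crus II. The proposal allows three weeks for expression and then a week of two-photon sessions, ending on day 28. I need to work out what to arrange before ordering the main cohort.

That wait worries me. In mice, interneurons near this injection are imageable from days 3–4 to about day 6, then visibly bleb and die. Whether rats do likewise is an open question.

I'll inject two or three at full dose and two or three at one tenth, checking stacks for blebs and lost cells every 2–3 days from day 3 to 31. If full dose is harmless, the proposal stands. Failing that, I'll take a healthy, sufficiently bright dilution. If neither works, I'll pilot adapting the mouse mannitol pretreatment and next-day window, stopping recordings 2–3 days before damage.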